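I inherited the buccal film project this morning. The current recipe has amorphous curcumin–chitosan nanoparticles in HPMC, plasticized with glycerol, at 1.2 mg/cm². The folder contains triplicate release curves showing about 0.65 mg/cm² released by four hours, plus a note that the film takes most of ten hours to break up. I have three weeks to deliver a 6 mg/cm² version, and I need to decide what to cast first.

I should cast the full loading immediately in both HPMC and hydroxypropyl starch, with the old film as a control.

My instinct says that I will get at least the existing 0.65 mg/cm², which would be 11% of the new payload. But nothing guarantees that floor. In a gel this persistent, the particles may dissolve faster than curcumin can leave, so it precipitates inside. I should be ready for a few percent, which means less drug out despite five times more in. I will need low calibration standards.

Could I keep HPMC and swap glycerol for propylene glycol, or blend in some alginate? The lasting gel would remain, and an improvement at low loading would tell me little. Starch that falls apart sooner is a better use of three weeks.

For each film, I will record disintegration time and plot release as both percentage and mass per area. Precipitation is only the likely explanation, so I will save spent films for assay and diffraction, and rule out saturated medium. If starch wins, uniformity and storage crystallinity come next.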